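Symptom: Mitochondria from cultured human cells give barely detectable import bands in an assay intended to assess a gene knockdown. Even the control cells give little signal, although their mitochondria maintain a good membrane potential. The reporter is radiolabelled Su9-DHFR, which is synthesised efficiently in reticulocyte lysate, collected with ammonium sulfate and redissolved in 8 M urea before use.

Remedy: Omit the precipitation and urea. Although unfolding DHFR sounds helpful, it can reduce import directed by a strong presequence like Su9, probably by removing targeting factors supplied by the lysate. Pipette the undiluted translation into warm, energised mitochondria as the final ingredient and mix at once.

The evidence comes from yeast mitochondria, so confirm the choice with yours. Import treated and untreated halves of one translation, digest with proteinase K, and include controls lacking membrane potential. Keep whichever preparation gives more protected mature protein above its control.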